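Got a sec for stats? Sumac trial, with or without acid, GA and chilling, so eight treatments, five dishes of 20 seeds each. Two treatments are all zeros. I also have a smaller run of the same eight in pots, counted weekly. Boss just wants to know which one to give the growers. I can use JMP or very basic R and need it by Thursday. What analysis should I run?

Run binomial models on final counts, with treatment as a single factor, and let the pots lead if they match growers' conditions. With stony seed, dish rankings can reverse in soil: GA alone may fail where a combination with acid works, possibly because watering washes GA away before enough gets in.

1. Enter one row per dish or pot, with treatment, number sown and number germinated (live seedlings for pots), and plot all eight treatments in both settings.
2. Report the two all-zero treatments as 0 of 100. Zeros break the usual standard errors, so leave them out, but only for the setting where they scored zero.
3. In R, fit each setting with `m <- glm(cbind(germ, sown-germ) ~ trt, family=quasibinomial, data=d)`, making sure trt is a factor. Quasibinomial allows for extra variation between dishes or pots.
4. Install and load emmeans, then run `emmeans(m, pairwise ~ trt, type="response")` for germination proportions, confidence intervals and Tukey comparisons.
5. To check whether the settings disagree, fit both together with `trt*setting` and run `drop1(m, test="F")`. For speed, the week each treatment reached half its final pot count is enough.

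Recommend the best pot treatment, even if it lost in dishes. With 100 seeds each, gaps under about 15 to 20 percentage points may not separate, and your pots will need bigger gaps. If the leaders are close, choose the easiest and safest, but don't drop acid on dish results alone. If the pots are inconclusive or strongly disagree with the dishes, make the recommendation provisional and rerun the top two, the full combination and untreated seed in growers' mix with normal watering, about 70 seeds each.

For Thursday, give your boss one graph with intervals and a sentence naming the treatment and its expected emergence in pots.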